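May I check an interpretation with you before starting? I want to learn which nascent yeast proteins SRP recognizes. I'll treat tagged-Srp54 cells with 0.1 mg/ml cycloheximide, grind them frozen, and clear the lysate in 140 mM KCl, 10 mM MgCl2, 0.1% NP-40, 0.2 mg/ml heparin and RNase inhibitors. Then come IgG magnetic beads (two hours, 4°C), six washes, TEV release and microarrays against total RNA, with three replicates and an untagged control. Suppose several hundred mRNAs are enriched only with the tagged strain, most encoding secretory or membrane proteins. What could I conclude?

You could conclude that SRP associates selectively with those messages, and that the proteins they encode, mainly secretory and membrane proteins, are its likely nascent substrates. That is a sound answer to your question.

Thinking through what ends up on the beads, Srp54 binds a hydrophobic signal sequence or transmembrane segment as it emerges from the ribosome. Cycloheximide stalls that ribosome on its message, magnesium keeps it intact, and the RNase inhibitors preserve the RNA, so the mRNA identifies the protein being made. The untagged strain accounts for RNA that sticks to beads, and TEV release adds specificity. Comparing with total RNA means a message won't score just for being abundant.

The thing I'd pause over is whether SRP could find new partners during two hours in the lysate. To overturn your reading, though, that binding would have to generate much of the list regardless of what SRP normally recognizes. The extract is cold and diluted, elongation has stopped, and the salt is near physiological, with heparin and six washes to discourage loose interactions. Indiscriminate ribosome binding would also favour heavily translated messages, such as those for glycolytic enzymes, whereas you have a mostly secretory set. Some exchange might shift borderline members, but it wouldn't explain away that pattern.

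So I'd go ahead. Rank the messages by enrichment across the three replicates, then sort their products into those with cleavable signal peptides, those with transmembrane segments and those with neither. The first two groups are your confident substrates, and the third contains candidates for individual follow-up. It will also be informative to compare the hydrophobicity of the targeting signals in enriched and unenriched secretory proteins, since that gets at what SRP prefers.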